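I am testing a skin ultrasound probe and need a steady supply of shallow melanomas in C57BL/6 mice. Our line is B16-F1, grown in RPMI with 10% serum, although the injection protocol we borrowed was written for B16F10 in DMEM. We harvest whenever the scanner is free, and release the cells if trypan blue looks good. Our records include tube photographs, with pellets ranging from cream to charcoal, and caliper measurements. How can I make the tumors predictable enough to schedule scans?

Start by letting cell density set your harvest date. In B16F10, overgrowth yields dendritic cells that pellet black and make smaller or fewer tumors, while gray-to-white cells perform better. Both kinds can look excellent in trypan blue, so your release test would miss the difference.

That observation comes from just one laboratory, and pigmentation varies with subline and medium. Your cells could be crowded without turning black, so establish your own color reference as follows.

1. Begin with a fresh vial and keep the medium constant. Passage it when it first covers 50–60% of the dish, and use it after three to five passages.
2. Above all, never let it reach 80% confluence. For B16F10 this is around 6 × 10^6 cells per 10 cm dish, but determine your own count and growth rate. Increase yield by using more dishes.
3. Photograph a pellet from a sparse culture, and compare each later spin with it at similar cell numbers and lighting. Note any dendrites or darkened medium.
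4. Use suspensions that are at least 95% viable, held on ice for less than an hour.
5. Select seven- to nine-week-old animals whose shaved skin is neither gray nor black, since growing hair encourages leakage.
6. Start with 2 × 10^5 live cells intradermally. Pull the skin gently, and treat a bleb that fails to follow as too deep.
7. Measure on days 4 and 12. The B16F10 benchmarks are over 90% of mice above 2 mm at the first reading and roughly 5–15 mm at the second, but yours may differ. Fix an early size cutoff, provisionally 2 mm, before allocating animals to scans. If take is poor, examine color, density, counts, viability and depth.
8. Plot all diameters, including failures, against pellet shade by batch, adding your existing records.

If darker batches do grow worse, make darkening beyond your reference a reason to discard and rethaw, regardless of viability. Then book scans from the growth curves of accepted batches.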